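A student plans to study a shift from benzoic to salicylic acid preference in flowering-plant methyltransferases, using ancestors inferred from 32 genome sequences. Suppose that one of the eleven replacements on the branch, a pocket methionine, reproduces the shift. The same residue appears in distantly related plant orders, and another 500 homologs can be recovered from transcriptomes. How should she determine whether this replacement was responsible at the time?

**1. Why is her mutant not enough?**

It demonstrates ability without establishing timing. In this family, a substitution can reproduce the shift yet drop off its branch under denser sampling, even though both reconstructions show the shift. The smaller sample probably merges independent later gains, but differences in alignment, tree or model could also be responsible.

**2. What should she run?**

Above all, she should add every available homolog and repeat her pipeline unchanged. She then reads the site's posterior probabilities at the older and younger nodes and counts the origins of methionine. Repeating with the 32 sequences and a few random subsets shows whether placement follows sampling. Finally, she checks it under another plausible tree or model.

**3. What should she write for each outcome?**

If methionine stays on the branch and arises once, she should call it a likely historical cause. If it moves to later branches, she should call it only sufficient and test the revised candidates. If placement is unstable or varies with tree or model, she should write that it is sufficient and its timing is unresolved.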